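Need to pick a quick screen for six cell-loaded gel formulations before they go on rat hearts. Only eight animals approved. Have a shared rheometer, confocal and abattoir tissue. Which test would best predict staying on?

I'd use a wash-off test on fresh abattoir epicardium at 37 °C, with some rubbing added. It tests setting speed, wet adhesion and cohesion together, whereas a gel can look excellent on the rheometer or a tilted slide and still come off a beating heart within an hour.

Cut pieces of pig ventricle about 2 cm square, keeping the epicardium intact and avoiding fat. Warm them, wet them with saline and blot as the surgeon would. Apply your intended dose, say 30 to 50 µL over an 8 mm circle, with fluorescently labeled cells at the real density, since cells can change gelation. Allow only the setting time you'll have in surgery, then tilt to vertical and note any running. Next, bend each piece twenty times, draw wet pericardium across it under a small fixed weight, and rock it in warm medium for two hours.

Photograph before and after each step, and rank by the fraction of cells retained, using fluorescence in the pooled washes as a cross-check. Run six pieces per formulation across three hearts, coded and with every gel on every heart. Include cells in saline as a negative control and fibrin glue as a benchmark if you have it. Try those two first, and adjust the harshness until they separate clearly.

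Note how each gel fails, because peeling off whole means poor adhesion, while leaving a smear means it is too weak or sets too slowly. If everything stays on, extend the rocking overnight. Save the rheometer for breaking ties on setting time and yield stress, and use the confocal for live/dead staining of the finalists, dropping any below about 80% viability.

Take the best two into four rats each, since six formulations across eight animals would tell you very little. Dead tissue won't reproduce beating, bleeding or inflammation, so treat the ranking as a shortlist. If your approval allows, image each heart just after application to give you a baseline for retention at harvest, after at least an hour with the chest closed.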